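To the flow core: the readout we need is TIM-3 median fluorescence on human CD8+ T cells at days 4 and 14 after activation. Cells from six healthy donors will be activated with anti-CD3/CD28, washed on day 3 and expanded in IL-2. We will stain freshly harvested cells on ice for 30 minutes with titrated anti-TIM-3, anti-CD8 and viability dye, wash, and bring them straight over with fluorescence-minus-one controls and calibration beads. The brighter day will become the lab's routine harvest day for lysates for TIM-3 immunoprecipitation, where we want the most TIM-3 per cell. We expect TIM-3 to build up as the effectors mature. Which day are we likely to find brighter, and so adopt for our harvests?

The staining itself should give a fair comparison. Fresh cells kept on ice limit shedding and internalization, titration guards against insufficient antibody, and the controls and beads account for background and instrument drift between days.

The expected build-up requires synthesis to keep outpacing loss. TIM-3 is induced within the first few days of activation, but it is also degraded, shed and diluted by division. Even one division every two days gives a thirtyfold dilution between days 4 and 14. The late level will therefore reflect recent synthesis, eleven days after stimulation ended. IL-2 can sustain that synthesis, but elapsed time alone adds nothing.

Cell size also matters. Day 4 cells are blasts, perhaps 11 to 12 micrometres across, whereas day 14 cells may have shrunk to 8 or 9. That gives the early cells nearly twice the surface area and about two and a half times the volume. Late cells would need nearly double the surface density merely to tie. Day 4 is consequently the more likely to be brighter, although continued IL-2 makes this uncertain.

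The remaining step is whether brighter means more protein in a lysate. Antibody on cold, intact cells sees only surface TIM-3, while lysis also releases the protein in the secretory pathway and endosomes. That share need not be constant, since recently activated blasts are making, trafficking and shedding protein rapidly. For illustration, a cell with 100 units and 30% on its surface stains more dimly than one with 50 units and 80% on its surface, yet yields twice as much. A plausible shift in distribution could thus reverse the ranking, and none of the flow controls would reveal it.

Day 4 is the provisional expectation, but brightness alone should not set the routine. Lyse aliquots from the same donors on both days, immunoblot equal cell numbers rather than equal protein, and adopt the day that gives more full-length TIM-3 per cell.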